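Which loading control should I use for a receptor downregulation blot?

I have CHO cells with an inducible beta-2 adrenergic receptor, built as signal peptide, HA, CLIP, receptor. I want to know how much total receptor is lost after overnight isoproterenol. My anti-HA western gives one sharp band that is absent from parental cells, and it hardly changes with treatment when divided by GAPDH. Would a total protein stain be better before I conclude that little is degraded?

Check the primary antibody first. With that tag arrangement, anti-HA can miss the mature, N-glycosylated receptor even after SDS denaturation. Your sharp band could be a minor immature pool that never met the agonist, while the main population is degraded unseen.

Reblot with an anti-SNAP antiserum that also recognizes CLIP. Alongside your samples, run parental cells, uninduced cells and cells given about 6 µM tunicamycin throughout induction. On this blot, receptor bands should be absent from the parental lane, and the mature band is the slower one that tunicamycin replaces with a faster one.

Subtract background and calculate total receptor = (mature + immature) / loading signal. Either loading control will do if it is linear and unaffected by treatment. Also report mature / (mature + immature), since the agonist may deplete one form preferentially.

The evidence for this blind spot is qualitative and limited to one construct and one antibody, so yours may be fine. Probe identical lysates with both antibodies, and keep anti-HA only if the band patterns match.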